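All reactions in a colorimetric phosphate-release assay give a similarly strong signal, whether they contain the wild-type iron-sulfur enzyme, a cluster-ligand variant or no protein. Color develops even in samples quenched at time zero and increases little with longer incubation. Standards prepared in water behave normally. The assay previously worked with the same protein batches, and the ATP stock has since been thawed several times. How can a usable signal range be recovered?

Replace the ATP first, because it has most likely accumulated free phosphate. Strong color without protein and at time zero means the background comes from the reaction mixture, while normal standards show that the detection reagent works. Just 3% hydrolysis of 1 mM ATP gives 30 µM phosphate, enough to use up much of a malachite green assay's range.

To confirm, test water, buffer, old ATP, fresh ATP and each remaining component separately at assay concentration. Read at the usual time and again 20 to 30 minutes later.

1. If only the old ATP is high, discard it. Make a 100 mM stock from high-purity solid, adjust it to about pH 7 on ice, and freeze single-use aliquots, preferably at −80 °C. Check the pH by spotting onto paper, since electrodes can carry phosphate over from calibration buffers.
2. If the buffer or another component is high, remake it with fresh ultrapure water in new plasticware. Detergent residue on glassware is a common source.
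3. If fresh ATP starts low but darkens on standing, the acidic reagent is hydrolyzing it. Keep the interval between quenching and reading short and constant. With malachite green, adding sodium citrate to about 3% a minute after the reagent suppresses this drift.

Next, run a wild-type time course at two or three enzyme concentrations. Aim for a blank below roughly 0.2 absorbance units, a signal several times higher and less than 10% ATP consumption. Prepare standards in the complete reaction mixture and subtract a matched no-protein blank at each time point. Subtraction cannot rescue the saturated readings, so repeat the variant comparison once wild type is linear.

If the background remains too high, lower the ATP as far as its Km allows. You could also measure ADP with a pyruvate kinase and lactate dehydrogenase assay, including a no-ATP control because iron-sulfur preparations can oxidize NADH.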